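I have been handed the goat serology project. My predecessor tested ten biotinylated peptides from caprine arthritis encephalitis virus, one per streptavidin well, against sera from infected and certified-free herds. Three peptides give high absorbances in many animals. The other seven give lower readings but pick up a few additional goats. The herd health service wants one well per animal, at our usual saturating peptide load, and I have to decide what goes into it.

My spreadsheet favors all ten, but it counts goats detected on surfaces carrying a single peptide. With ten sharing a well, any neighbor matches only about one time in ten. Antibodies probably end up holding by one arm and washing away, so excess antigen won't protect me. I should expect readings below each goat's best individual reading. Strong peptides usually tolerate that, whereas a panel of moderate ones might lose twenty points of sensitivity.

I'll begin with the three strong peptides, each at a third of the total. Small mixtures behave differently from lab to lab, so I need to run mine beside its members on the same sera, weak reactors included, with identical conjugate and substrate. I'll subtract each serum's no-peptide background and derive the mixture's own cutoff from the certified-free goats.

A fourth peptide gets in only if it finds more infected goats than it loses at matched specificity. Finally, I'll use fresh sera to compare my choice with separate wells and with the best single peptide.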